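A well of virus-like delivery particles can give off light in an assay for a tag that none of them carries. Their own proteins may be weakly activating the detection enzyme. Since buffer stays dark, an experimenter using it as the blank can find cargo that isn't there.

Cell culture has a comparable surprise. Nanodisks, little lipid-protein carriers, can expand mouse blood progenitors without their signalling cargo, for reasons nobody has identified. Judged against buffer, the cargo takes that credit. The mechanisms needn't match, because the shared fault is a control missing the packaging.

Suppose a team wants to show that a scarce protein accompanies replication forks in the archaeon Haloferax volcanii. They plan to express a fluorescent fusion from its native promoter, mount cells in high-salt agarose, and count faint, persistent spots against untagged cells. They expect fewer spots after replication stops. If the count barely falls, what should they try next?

It would be tempting to propose that the protein stays on DNA between rounds of replication. But this baseline omits the packaging too, and whatever packaging does is then attributed to its contents. With the fluorophore in the role of particle or disk, the team could build a model of permanent binding on spots unrelated to their protein.

In E. coli, an unattached fluorophore expressed at low levels can give seemingly immobile foci at fork-like sites in around 30% of cells, versus under 1% of untagged ones. This is unexplained, evidence across laboratories is mixed, and in an archaeon it is only a possibility to check.

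The team should express the fluorophore alone from the same transcription and translation signals, then compare both strains with and without replication. An excess confined to replicating cells would support fork association. One that persists could mean general DNA binding or slow diffusion. No excess means binding was undetected, at a limit they should establish with replisome proteins of known copy number.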